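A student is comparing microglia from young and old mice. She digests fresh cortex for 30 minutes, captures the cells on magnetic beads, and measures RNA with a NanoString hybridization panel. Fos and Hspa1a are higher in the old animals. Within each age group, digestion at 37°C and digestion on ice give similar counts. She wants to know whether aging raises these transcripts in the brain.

1. Every sample passed through digestion as living cells. Why does that matter?

Cells can mount a stress response even on ice, and old microglia might respond more strongly at either temperature. Matching counts therefore cannot separate expression in the brain from sensitivity to handling.

2. What experiment would separate them?

For replicates of each age, add 10 mM 4-thiouridine during the 30-minute digestion, away from light. Alkylate extracted RNA with iodoacetamide, quench with DTT and sequence, since the panel cannot read conversions. After masking genetic variants, divide each gene's T-to-C conversions by its reference T bases sequenced. Flag rates at least five standard deviations above the mean across genes. Compare them with unlabeled digests and, where feasible, cortex labeled equally long in the animal and then homogenized.

3. How should she interpret the outcome?

Heavy labeling confined to digests suggests induction, whereas heavy labeling in intact cortex too may reflect rapid turnover. Whole cortex contains many other cell types, however, and incomplete labeling means that unlabeled RNA is not necessarily old.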